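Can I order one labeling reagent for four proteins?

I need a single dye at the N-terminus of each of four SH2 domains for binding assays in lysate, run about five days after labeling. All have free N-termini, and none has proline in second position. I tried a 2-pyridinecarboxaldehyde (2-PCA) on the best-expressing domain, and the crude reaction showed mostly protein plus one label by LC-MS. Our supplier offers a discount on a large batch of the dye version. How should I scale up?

Most people would buy the batch and accept each plus-one peak as the right product. Hold off, because conversion, site and stability all depend on the protein–reagent pair. A 2-PCA can leave persistent adducts at sites that are neither the N-terminus nor lysine, and these might outlast the intended label. Screen every domain first.

1. Try small aliquots with several 2-PCAs, since close analogues behave differently, and a triazolecarbaldehyde. Consider an oxazoline, 2-ethynylbenzaldehyde, or benzaldehyde with cyanoborohydride too, although these three also modify lysines.
2. React 50 µM protein with 100 equivalents in phosphate, pH 7.5, at 37 °C for 23 hours. Use 10–25 equivalents of ethynylbenzaldehyde to limit overlabeling.
3. Take intact spectra before and after 24 hours of dialysis at 4 °C to see which adducts persist. A mass 18 Da above the expected dehydrated 2-PCA product is a warning of off-target attachment.
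4. Divide singly modified intensity by the total for all forms, including unmodified protein. Report multiple labeling separately.
5. If multiple labels survive dialysis, distrust the plus-one peak too. Locate its label by digestion and tandem MS, or switch reagent.
6. Follow the conjugates for up to a week at storage and assay temperatures, dialyzing so that released reagent cannot reattach. Loss is 1 − (current labeled fraction / initial labeled fraction). Even in the cold, two days can cost anything from nothing to over half the label, and adjusting pH between 6 and 8 helps little. Because you use lysate, also challenge with 1,000 equivalents of a dipeptide.
7. Pick whichever reagent leaves the most correctly placed single label on each domain at day five. Buy a shared reagent only if all four pass, and recheck with the dye attached.

Evidence for those persistent adducts is narrow, and their sites and frequency are unknown. Your own screen will show whether they affect you.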